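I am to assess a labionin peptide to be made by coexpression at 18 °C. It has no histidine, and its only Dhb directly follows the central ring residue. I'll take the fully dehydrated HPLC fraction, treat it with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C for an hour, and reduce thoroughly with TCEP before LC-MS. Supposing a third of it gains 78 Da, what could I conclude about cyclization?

A mixed disulfide with free cysteine is the obvious artefact, but the TCEP step would remove it.

What bothers me more is that I would be assigning a signal to one group because the other candidate is unreactive in an open chain. That reputation needn't survive being built into a ring. Constraint can speed a reaction, probably by forcing the starting material to resemble the product, and this can outweigh crowding.

My two candidates are leftover dehydroalanine and the in-ring Dhb, and they give the same mass shift. If I credited it all to dehydroalanine, I would report a third of the peptide as incompletely cyclized and blame the cool expression, when every molecule might be correct.

So I could conclude very little about cyclization. Labionin can strongly activate a Dhb in this position, quaternary neighbour notwithstanding, and a third in an hour is about what fully cyclized material should give. The evidence is limited to one scaffold, so I need to check mine.

I'll add a five-hour point, expecting over 70% as a single adduct. Assuming similar ionization, I'll calculate f = adduct/(adduct + unreacted) and see whether k = −ln(1 − f)/t agrees at both times, at around 0.3 to 0.5 per hour. I'll judge the rings separately, using iodoacetamide for free cysteine, fragmentation for closure, and hydrolysis, derivatization and LC-MS for labionin itself.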